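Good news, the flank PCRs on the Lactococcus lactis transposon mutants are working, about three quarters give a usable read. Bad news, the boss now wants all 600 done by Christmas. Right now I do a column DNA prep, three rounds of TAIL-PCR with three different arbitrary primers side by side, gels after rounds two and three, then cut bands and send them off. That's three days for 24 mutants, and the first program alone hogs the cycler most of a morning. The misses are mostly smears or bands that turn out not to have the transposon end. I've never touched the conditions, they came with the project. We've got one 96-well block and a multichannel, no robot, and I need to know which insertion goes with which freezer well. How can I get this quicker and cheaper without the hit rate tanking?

I'd keep TAIL-PCR but run it in plates, with crude lysates, one arbitrary primer, two rounds and direct sequencing. Only the misses get more work, and 600 mutants becomes seven plates matching your freezer layout.

1. Pilot on 24 mutants you've already mapped, using whichever arbitrary primer has given the most good reads. Compare lysate with column DNA, and scale up if you recover most of that primer's previous hits.
2. Grow replica plates overnight. Pellet 100 µl, wash, resuspend in 50 µl water or dilute Tris, heat at 95°C for ten minutes, and use 1 to 2 µl of supernatant. If that's weak, add a lysozyme step before heating.
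3. Run round one in 15 to 20 µl overnight, freeing the cycler by day. Dilute about 1:50 and run round two next morning.
4. Check a dozen wells on a gel, clean the plate with exonuclease I and alkaline phosphatase, and sequence with your third-round transposon primer, provided it leaves about 50 bases or more before the junction. It ignores most nonspecific products, and several bands from one junction can still read cleanly.
5. Accept only reads showing the transposon end followed by genome. Collect the misses into new plates for the second arbitrary primer, then the third. Save columns and band cutting for the last few.

Expect a lower first-pass hit rate, with retries recovering much of the difference. Two or three plates a week is reasonable, so allow about five or six weeks including repeats.

In the pilot, also try two-round arbitrary PCR with a tagged primer, typically six cycles annealing at 30°C and thirty at 45°C, then thirty nested cycles near 55°C. It's shorter, so switch if it performs as well.

Another short option is palindromic sequence-targeted PCR. Screen four walking primers (tail, ten Ns, six-base palindrome), each with a long transposon primer sharing that tail. Using Taq, run 20 linear cycles at 72°C and only one to three annealing at 55 to 60°C, then dilute 1:25 and reamplify with the tail primer. Few permissive cycles should favor junctions, which need one inefficient walking-primer event while background needs two. Single insertions may be less clean, so check single-primer controls and sequence your known mutants with a nested primer first.

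Inverse PCR suits stubborn mutants. If time is tighter, price pooled Tn-seq with plate, row and column pools, which preserves well identity but needs analysis support.

Leave a differently positioned blank on each plate to expose swaps, rotation and contamination.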